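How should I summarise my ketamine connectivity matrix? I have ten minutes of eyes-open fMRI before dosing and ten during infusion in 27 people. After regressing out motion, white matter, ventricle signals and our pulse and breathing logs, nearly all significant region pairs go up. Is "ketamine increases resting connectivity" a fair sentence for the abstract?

Rerun it with noise components from spatial independent component analysis (ICA) added to your regression before writing that. Ketamine's apparent increases can give way to mostly decreases, since structured artefacts that mimic connectivity survive tissue and physiological regressors.

To check whether extra regressors alone cause a flip, add phase-randomised versions of the ICA and physiological regressors (|r| < 0.1 with their originals) to a motion-plus-tissue model. Getting the same flip suggests nonspecific signal loss. Otherwise favour ICA, though it can overclean, and report both results, naming the clean-up in your abstract.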